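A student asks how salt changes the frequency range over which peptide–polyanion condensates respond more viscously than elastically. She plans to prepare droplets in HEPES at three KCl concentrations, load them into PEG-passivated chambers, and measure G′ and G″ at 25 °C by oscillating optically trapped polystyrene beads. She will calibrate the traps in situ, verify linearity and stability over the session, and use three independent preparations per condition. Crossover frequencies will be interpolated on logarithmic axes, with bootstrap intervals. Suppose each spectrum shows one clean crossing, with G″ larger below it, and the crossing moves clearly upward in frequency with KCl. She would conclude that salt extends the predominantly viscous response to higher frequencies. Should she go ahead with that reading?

Trapped-bead rheology assumes that a bead sits in a uniform, stable medium much larger than itself and feels a known force, so I want to check whether condensates meet those conditions. The force is my first concern. Salt changes the dense phase's concentration and refractive index, so a stiffness measured in buffer would be wrong by a different amount in each condition. Her in situ calibration addresses that. Any remaining error that scales both moduli equally would also leave their crossing unchanged.

Droplets are finite, and nearby glass or interfaces can add drag or a restoring force. That would matter for beads near an edge or nearly as large as the droplet, but nothing here suggests that geometry. For embedded beads, modest confinement mostly rescales both moduli together. Peptide could adsorb to polystyrene, although adhesion generally supports the no-slip contact that the analysis assumes.

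Could ageing, evaporation or excessive driving imitate a salt effect? She verifies stability and linearity, which makes those explanations unlikely. Laser heating should be small at ordinary trapping powers and similar across KCl concentrations, so I doubt it could produce a clear, ordered shift.

Then I compare the claim with the observation. With G″ larger below a single crossing, the measured response is predominantly viscous up to that frequency, and raising the crossing extends that range. Each crossing is interpolated within the data, so she needs no Maxwell model or extrapolation. The direction also makes physical sense, because salt weakens peptide–polyanion contacts and should speed rearrangement, though her conclusion does not depend on that mechanism.

She should go ahead with her reading as planned. I'm fairly confident that the risk of an artefact is low and that, over the concentrations and frequencies tested, salt extends the predominantly viscous response to higher frequencies.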